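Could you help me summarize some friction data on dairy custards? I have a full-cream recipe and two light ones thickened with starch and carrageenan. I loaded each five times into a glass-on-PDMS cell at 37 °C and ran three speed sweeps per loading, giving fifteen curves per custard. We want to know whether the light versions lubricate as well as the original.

Make three plots, one per sweep number, and keep the first. At each speed, calculate each custard's mean and standard deviation across its five loadings, using only that sweep. Compare recipes within each plot.

Sweep 1 measures nearly intact custard, while later sweeps measure increasingly sheared, warmed material. Friction can fall further in thickened light recipes, so dropping sweep 1 as running-in could hide a real full-cream advantage, and averaging all fifteen curves would dilute it. Pool sweeps only if they agree within replicate scatter for all three custards.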